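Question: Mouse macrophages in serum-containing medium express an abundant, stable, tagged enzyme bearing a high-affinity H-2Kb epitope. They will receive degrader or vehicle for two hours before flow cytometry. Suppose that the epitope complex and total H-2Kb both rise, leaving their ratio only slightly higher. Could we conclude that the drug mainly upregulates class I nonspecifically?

Model answer: No conclusion is safe until we know whether the comparator shares the process under test, because changes on both sides of a ratio offset each other. With the calcium dye Fura-2, for example, the reference signal fades at its own rate, and can make a real peak look smaller.

Here H-2Kb is the comparator, and a specific response could be dismissed. Peptides probably limit surface class I, so degrading one abundant antigen can raise its presenting allotype's total, although evidence is confined to one line. Report the two signals separately, stain the non-presenting H-2Db, and treat antigen-free cells too. A rise restricted to H-2Kb in expressing cells supports added peptide supply. A rise in antigen-free cells indicates an antigen-independent effect.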